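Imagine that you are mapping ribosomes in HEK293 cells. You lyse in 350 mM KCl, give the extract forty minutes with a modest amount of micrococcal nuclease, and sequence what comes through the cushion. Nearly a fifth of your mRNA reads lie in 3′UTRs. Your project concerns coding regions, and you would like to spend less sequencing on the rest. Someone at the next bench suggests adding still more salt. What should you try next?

Go the other way. Those fragments are comfortable in high salt, and their weakness is the nuclease. So think of salt as one of your digestion controls, alongside dose and time. Drop to 100 mM, or try about six times the enzyme for two and a half hours, and you should see the 3′UTR share shrink. We cannot say what happens above 350 mM. Reports from different groups also conflict, so test this yourselves. Divide an extract, vary the enzyme at each salt, and see what fraction of mRNA reads remains in 3′UTRs.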